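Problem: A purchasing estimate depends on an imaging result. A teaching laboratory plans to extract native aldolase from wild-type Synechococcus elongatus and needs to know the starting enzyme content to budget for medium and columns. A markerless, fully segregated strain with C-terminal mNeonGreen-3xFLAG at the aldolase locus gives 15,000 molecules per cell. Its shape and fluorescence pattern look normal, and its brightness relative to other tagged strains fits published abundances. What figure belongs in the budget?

Recommended figure: Budget on about 30,000 molecules per wild-type cell, before extraction losses.

Reason: Entering 15,000 assumes that tagging leaves abundance unchanged. With this organism and tag, expect the protein to fall to about half, even with native regulatory sequences and a central metabolic role. Agreement with published rankings offers no reassurance, since halving every value leaves a correlation intact. Calibration and maturation corrections also miss the loss, because they count only protein that is present.

Procedure:

1. Verify that the count came from the final markerless culture. Cells that retain a selection cassette tend to be brighter.

2. Run a western blot to look for free fluorophore, which would inflate the count.

3. Calculate wild-type copies as tagged copies divided by r, where r is the tagged-to-wild-type abundance ratio. Without a measurement, use 0.5, so that 15,000/0.5 = 30,000.

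4. If the purchase cannot tolerate a twofold error, measure r. Grow about four cultures of each strain under matched conditions and compare shared native peptides in whole-cell lysates by mass spectrometry.

5. Normalize those data to the bulk proteome and inspect any binding partners separately. They may have dropped too, so an unchanged ratio to a partner does not show normal abundance.

6. Compare the corrected count with an independent absolute measurement from similarly grown untagged cells, if one exists. Look for a ratio near one.

Limits: The default has little evidence behind it, and the cause of the loss is unsettled. A particular enzyme may lose more than half or nothing at all. Do not use the default for Sec-exported proteins or for fusions that mislocalize, change cell shape or fail to segregate. Another organism, tag or terminus requires its own measured ratio.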